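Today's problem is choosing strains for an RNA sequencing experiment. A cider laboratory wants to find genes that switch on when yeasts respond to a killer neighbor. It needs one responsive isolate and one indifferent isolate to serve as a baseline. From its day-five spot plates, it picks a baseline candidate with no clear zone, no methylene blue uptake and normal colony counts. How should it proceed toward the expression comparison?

Begin by testing that baseline, because every contrast depends on it. The candidate has shown three times over that it survives. It could still answer the toxin with a delayed white, raised halo full of elongated cells. Subtract its expression changes as background, and you may erase the very genes you wanted.

Before sequencing, spot the killer and its cured derivative on the candidate's lawn, having confirmed that the derivative lacks both the satellite RNA and the ability to kill. Wait as long as a known halo-forming pair requires. Otherwise, two weeks with readings two days apart is a sensible guess.

Then collect lawn next to each spot and far away. With one definition of elongation, obtain chamber counts of elongated over normal cells for roughly ten independent replicates, and measure survival separately. Extra elongation only beside the killer disqualifies your baseline. Equal elongation beside both spots suggests something else, such as nitrogen shortage.

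How often yeasts behave like this is unknown. Accept the candidate only when inhibition, death and shape change all remain undetected.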